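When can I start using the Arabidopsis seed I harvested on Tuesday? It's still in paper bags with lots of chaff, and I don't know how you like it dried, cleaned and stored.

You can usually start about two weeks after Tuesday's harvest, provided the siliques were brown and dry. Fresh seed is often partly dormant, so for experiments that need even germination, such as root measurements, four to six weeks is better. Here is a standard routine that I'd use.

Leave the seed in its paper bags for those first two weeks, somewhere dry at room temperature and away from the growth rooms. Tape the bottom seams, because seed escapes through the corners, and don't use an oven to hurry it along.

Once it is dry, rub the bag gently to open the siliques and pour the contents through a tea strainer or a sieve of about 0.5 mm onto clean paper. Repeat two or three times, then tilt and tap the paper so that the seed rolls away from the remaining chaff. A few flecks won't matter, but remove most of it because it carries mould onto plates. Work on one line at a time, changing the paper and cleaning the sieve and bench between lines. Avoid plastic trays, where static makes the seed jump.

Store it in small screw-cap tubes or glassine envelopes labelled with the line, generation, harvest date and your name. A closed box with silica gel at room temperature is fine for working stocks for a year or two. For longer storage, keep a portion sealed with desiccant at 4 °C, and let it warm up before opening so that it doesn't collect condensation.

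Before your first experiment, surface sterilise about 50 seeds, plate them, and give them three days at 4 °C in the dark. If at least 90% germinate within three days of moving into the light at about 22 °C, they're ready. If you only need the next generation started, you can sow after a week of drying, with four or five days of moist chilling and some extra seed to cover patchy germination.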